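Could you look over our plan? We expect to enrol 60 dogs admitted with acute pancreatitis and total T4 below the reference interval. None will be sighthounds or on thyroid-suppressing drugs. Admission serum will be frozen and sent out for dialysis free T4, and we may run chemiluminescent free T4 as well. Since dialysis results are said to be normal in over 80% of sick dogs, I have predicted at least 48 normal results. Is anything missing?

Every dog you enrol will already have low total T4. The 80% figure also counts dogs with normal total T4, which almost always have normal free T4, so it overstates normal results in your subgroup. I would proceed as follows.

1. Replace the prediction, which matters most. Ask your laboratory for its results in sick euthyroid dogs with low total T4. If it has only pooled figures, use p = 1 − f/t, where p is the proportion normal, and f and t are the fractions with low free and low total T4. This assumes that low free T4 occurs only with low total T4 and that high results are rare.

2. Without local figures, state 41% to 97%, or about 25 to 58 of your dogs. The evidence is limited and differs between laboratories for unexplained reasons, so check it by piloting some samples.

3. Record the kit and reference interval, and favour data obtained with them in equally ill dogs, since free T4 tends to fall with severity. Changing kit, laboratory and storage time together can roughly halve the proportion classed as normal. Use one laboratory and one thaw.

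4. Retest after recovery, two to four weeks after discharge, to confirm euthyroidism. Even when both hormones are low during pancreatitis, hypothyroidism is not established.

5. Calculate your proportion from one admission sample per confirmed euthyroid dog, with an exact binomial interval.

6. Multiply the lower reference limit by the assay's coefficient of variation near that limit. Label smaller shortfalls as borderline. The margin is usually around 1 pmol/L.

7. If you add chemiluminescence, use the same aliquot and report classification agreement alongside Bland-Altman limits. Methods can agree on average yet classify many individuals differently, so assume neither that they are interchangeable nor that dialysis is better.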